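A spinal cord section from a mouse making a long proline-arginine protein can stay dark with antibodies to both the repeat and its tag. Denatured extracts still contain the protein. Both stains require exposed target, and its conformation possibly defeats them together.

The reverse error arises when a fluorescent reporter keeps a short stretch of the protein it replaces. An antibody to that stretch lights up the reporter itself, guaranteeing a match. Whether negative or positive, the second result was never free to contradict the first.

**Worked case**

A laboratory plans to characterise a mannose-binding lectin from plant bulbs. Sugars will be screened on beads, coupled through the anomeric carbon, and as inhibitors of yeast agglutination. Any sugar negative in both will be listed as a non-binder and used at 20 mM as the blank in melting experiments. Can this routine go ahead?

Here too, a check may be unable to disagree with the test it supports, so confidence would grow without new evidence. Beads and yeast correspond to the two stains. Their hidden target would be a pocket apart from the yeast-binding sites that encloses the anomeric hydroxyl. Such pockets are known in a fucose lectin, and are only a suspicion in this protein. If present, they would make the list wrong and probably shrink the apparent stabilisation by mannose.

Tethering and competition together cannot exclude binding as tight as the main ligand's, so add a direct solution measurement first. By calorimetry, titrate 50 µM lectin with twenty 2 µL injections of 20–50 mM mannose or candidate sugar, then use stronger stocks to take each candidate beyond 20 mM in the cell. Correct for dilution heats, repeat featureless runs at another temperature, and use a blank only if its occupancy, [sugar]/(Kd + [sugar]), is negligible at 20 mM.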